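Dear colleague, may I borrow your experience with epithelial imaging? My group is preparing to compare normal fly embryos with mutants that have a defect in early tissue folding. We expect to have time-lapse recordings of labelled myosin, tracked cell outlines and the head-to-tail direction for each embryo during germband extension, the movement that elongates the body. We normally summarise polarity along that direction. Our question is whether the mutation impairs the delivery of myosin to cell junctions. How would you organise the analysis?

Above all, measure how strongly each cell is polarised separately from where its polarity points. Your usual summary is A·cos(2δ), with A the amplitude and δ the misalignment, so it halves at 30° even if no myosin is lost.

In the early Drosophila germband, differing alignment inflates the gap between normal embryos and twist mutants. Removing the projection leaves no clear amplitude gap, although normal embryos briefly gain amplitude slightly faster. The picture varies from lab to lab and isn't established for other mutants. If yours behave that way, the usual summary would suggest a larger delivery defect than exists, so check as follows.

1. Use the same label and imaging settings throughout, and set time zero at the onset of extension.
2. Discard pixels within 2 pixels of each vertex, where junctions meet. Computationally unstretch elongated cells, because shape can bias amplitude.
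3. Extract the period-2 Fourier component of each cell's perimeter intensity, meaning the pattern that repeats twice per circuit. Its amplitude is A, and its phase gives the polarity angle. Obtain A before averaging, or cells pointing different ways will cancel.
4. For every frame, subtract A one minute earlier from A one minute later and divide by two minutes.
5. Plot the projected score, A, this rate and absolute misalignment against time. Count embryos as replicates, and avoid signed angles, which cancel.

Noise raises amplitudes and scatters angles. Should the signal prove faint, the first thing to try is shuffling intensities among each cell's junctions to estimate a chance baseline.

If the gap narrows without projection and misalignment differs, report an alignment effect, giving confidence intervals for amplitude. If amplitude or its rate differs, test delivery by measuring myosin density on the junctions running from back to belly. The two effects can coexist, so report both if you find both.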